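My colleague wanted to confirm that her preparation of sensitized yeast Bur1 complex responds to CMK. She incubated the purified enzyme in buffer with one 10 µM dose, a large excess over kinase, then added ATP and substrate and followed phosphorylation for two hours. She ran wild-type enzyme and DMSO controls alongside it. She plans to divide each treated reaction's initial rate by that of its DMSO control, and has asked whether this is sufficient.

Her analysis is appropriate. Growing yeast can begin escaping a liquid CMK dose within one cell cycle, probably by making fresh kinase as free drug dwindles. With cells, one therefore spots dilute cultures on 10 µM CMK agar for inhibition lasting days, measures phosphorylation at 15 minutes, or redoses every 20–30 minutes. Reports of that recovery are mixed, so check it in any later cell work.

Her enzyme is purified, however, and nothing can replace the covalently inactivated molecules. One dose suffices, and she should compare the rates as planned.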